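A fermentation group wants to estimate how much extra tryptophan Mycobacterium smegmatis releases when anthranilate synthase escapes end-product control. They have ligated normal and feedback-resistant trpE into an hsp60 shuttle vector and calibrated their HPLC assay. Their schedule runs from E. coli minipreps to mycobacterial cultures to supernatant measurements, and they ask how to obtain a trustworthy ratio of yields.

Passing through E. coli is customary, but it can eliminate the very construct this ratio requires. Because hsp60 works there, every colony must have tolerated its plasmid's product. If unregulated TrpE is harmful, as limited evidence suggests, survivors will tend to carry empty or damaged plasmids, even on rich medium without the partner subunit. Using those would falsely push the ratio toward one.

Therefore, electroporate the desalted variant ligation directly into M. smegmatis. Identify clones by junction PCR, and sequence amplicons spanning the promoter and entire gene before comparing yields.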